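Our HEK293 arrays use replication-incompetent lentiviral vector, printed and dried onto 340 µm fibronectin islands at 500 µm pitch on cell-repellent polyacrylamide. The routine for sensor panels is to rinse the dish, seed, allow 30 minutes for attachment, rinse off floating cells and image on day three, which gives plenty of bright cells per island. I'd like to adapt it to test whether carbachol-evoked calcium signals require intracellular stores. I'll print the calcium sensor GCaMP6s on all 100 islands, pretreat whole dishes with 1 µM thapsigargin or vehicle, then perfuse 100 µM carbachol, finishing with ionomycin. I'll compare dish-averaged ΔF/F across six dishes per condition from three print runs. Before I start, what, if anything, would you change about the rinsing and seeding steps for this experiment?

Let's think about what those rinses do. The first removes loose vector, and the second removes cells that haven't attached. Some vector could still come off an island during seeding, or a cell could pick it up on one island and settle on another. With only 160 µm between island edges, that would matter in a sensor panel, where position tells you which sensor you're reading. Here, though, every island carries GCaMP6s, so stray vector or a stray cell delivers the same sensor, and you're averaging over the dish anyway.

Could the rinsing leave too little expression? Your routine already gives plenty of bright cells by day three. GCaMP6s is dim at rest, but that is how the sensor works, and the closing ionomycin will show whether it is present and responsive. Differences in expression largely divide out in ΔF/F, and with six dishes per condition from three print runs, you can compare treatments across the same batches.

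What about cells bridging the gaps or signalling to their neighbours? The polyacrylamide discourages bridging, and communication between islands would mainly be a problem if you treated them as independent replicates or gave them different drugs. You're treating and analysing whole dishes, so it doesn't compromise the comparison.

Then there's whether 30 minutes of attachment is enough to withstand perfusion. That interval only determines which cells stay at seeding. By imaging they will have had three days to spread on fibronectin, so extending it should make little difference.

Thapsigargin could raise resting calcium through store-operated entry, which bears on how you read a smaller ΔF/F. But ionomycin will show whether the sensor still has room to respond, and the drug arrives days after seeding, so no change to those steps would affect it.

I wouldn't change the rinsing or seeding for this experiment. Go ahead with your usual routine.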